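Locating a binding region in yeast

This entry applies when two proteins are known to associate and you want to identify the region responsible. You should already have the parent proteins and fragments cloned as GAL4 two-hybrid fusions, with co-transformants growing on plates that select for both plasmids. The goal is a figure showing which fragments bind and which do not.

1. Patch 50–100 colonies per pair onto reporter and plasmid-selective plates. Real interactions sometimes activate only 5–20% of colonies, so a handful can easily all fail.
2. Keep every colony separate, because pools disguise responders as poor growth.
3. Run the parent first, because how often sparse responses occur is unknown.
4. Record responders over viable colonies, including equally sized samples of both empty-vector controls to establish background.
5. Accept an excess that recurs in a new transformation, since uniform growth is unnecessary. Label zeros "not detected", since fractions below about 3/n remain possible with n colonies.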